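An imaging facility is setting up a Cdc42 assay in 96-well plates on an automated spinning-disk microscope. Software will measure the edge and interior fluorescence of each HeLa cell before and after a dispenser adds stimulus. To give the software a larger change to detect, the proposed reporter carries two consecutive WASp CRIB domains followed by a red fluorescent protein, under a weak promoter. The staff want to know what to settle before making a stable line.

These readings arise when active Cdc42 at the membrane captures reporter from the cytosol, brightening the edge and dimming the interior. A large change requires reporter that starts in the cytosol.

**1. Will the second domain deliver a larger change?**

It may do the opposite. Repetition helps the Rho-binding domain of rhotekin, but consecutive WASp CRIB domains occupy the plasma membrane in resting cells, and a weak promoter does not prevent this. The software could score untreated wells as active, with probably less movement left to detect. Stronger phosphoinositide binding is an untested explanation. The evidence is qualitative and limited to one construct, so inspect untreated wells directly.

**2. What should the facility build instead?**

It should make a single-CRIB fusion for reference, a sandwich with the fluorescent protein between two CRIBs, and one CRIB on dimericTomato. The last two partly avoid resting membrane binding and move more than the reference. Image each before dispensing, next to wells expressing free fluorescent protein, and eliminate designs with pronounced edges. This is the decisive check, because every later score depends on the baseline.

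**3. How should the remaining candidates be tested?**

Select weakly expressing cells, since surplus unbound reporter masks movement. Dispense rapamycin to bring a recruitable ITSN1 catalytic region to the membrane, and image for about five minutes. From background-corrected cytosolic intensities, calculate 100 × (1 − after/before). Expect around 15% for one domain, 20% for the sandwich and 30% for the dimer. Verify that the membrane-to-cytosol ratio increases, using a membrane marker to rule out shape changes.

Then recruit Rac and Rho activators instead, and test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the reporter stays outside the nucleus. The dimer is the default, but it can bind overexpressed active Rac1, so prefer an N-WASP CRIB sandwich if excluding Rac is essential. Neither can be assumed to separate Cdc42 from its closest relatives.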